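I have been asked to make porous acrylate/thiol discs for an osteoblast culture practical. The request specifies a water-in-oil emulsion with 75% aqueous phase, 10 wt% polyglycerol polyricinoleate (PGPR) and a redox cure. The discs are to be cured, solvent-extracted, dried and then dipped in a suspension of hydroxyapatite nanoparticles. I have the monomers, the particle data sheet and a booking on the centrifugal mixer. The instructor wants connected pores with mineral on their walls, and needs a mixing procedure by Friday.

A hasty procedure would treat this as an emulsion stabilized jointly by hydroxyapatite and PGPR, and would delay the surfactant for no benefit.

That delay matters when hydrophobized particles share the droplet surfaces with only a little surfactant. Premixing the two can prevent a stable emulsion, while adding surfactant after all the water can leave the pores closed. There I would dilute the PGPR in monomer and add it just before the last water portion. I would also shake, because centrifugal mixing may fail with particles. Results with that timing are mixed between labs, so I would check it against early and final addition at one dose.

Here, however, the mineral goes onto a disc that is already solid. The emulsion contains no particles whose wetting could change, and no particle shells to keep surfactant out. The PGPR dose is generous, too, and it gets extracted. Ordinary premixing is right, so my procedure is as follows.

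1. I will blend all the PGPR and the initiator into the monomers, keeping the redox partners apart until it is time to cure.
2. I will measure out the aqueous phase, using 1% w/v calcium chloride to limit Ostwald ripening.
3. I will add it in portions, running the centrifugal mixer after each until no free water remains.
4. I will combine the redox components, fill the molds and let the discs set.
5. I will extract and dry them, then fracture one and look for windows between pores by electron microscopy.
6. I will dip the rest in the hydroxyapatite suspension and rinse off loose particles.
7. I will stain one with alizarin red beside an undipped control, and image another to make sure the coating has not blocked the windows.

A cell attachment test on the finished discs will tell me whether they are ready for the class.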